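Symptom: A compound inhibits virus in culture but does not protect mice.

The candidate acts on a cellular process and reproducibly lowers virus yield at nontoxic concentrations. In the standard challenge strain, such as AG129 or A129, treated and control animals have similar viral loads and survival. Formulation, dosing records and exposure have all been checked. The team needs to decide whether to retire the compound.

Possible cause: These strains are susceptible because they lack interferon receptors. If the compound needs interferon signaling, it can fail at any exposure. A mechanism with no obvious immune connection does not rule this out.

Test: Prepare primary macrophages from the challenge strain and from wild-type animals. Run drug and vehicle under identical infection conditions, recording viability, viral RNA and titer. For each strain, subtract the mean log10 treated titer from the mean log10 vehicle titer. Compare these reductions through the interaction term of a two-way ANOVA on log titers. Wild-type vehicle titers must sit well above the detection limit.

Action: When both strains show inhibition, the animal failure is more believable. When neither does, investigate cell-type specificity. When inhibition appears in wild-type cells alone, postpone retirement and look for efficacy where interferon signaling is intact.

Limits: Evidence for this failure mode is sparse, and strain background can also produce a difference, so confirm the cause with receptor blockade or matched knockouts. Toxicity or significantly worsened disease still counts against the compound.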